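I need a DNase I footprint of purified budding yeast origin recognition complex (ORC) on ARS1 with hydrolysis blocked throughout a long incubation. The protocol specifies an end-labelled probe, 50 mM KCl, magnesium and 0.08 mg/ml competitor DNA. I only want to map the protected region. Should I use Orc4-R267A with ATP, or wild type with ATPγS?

I'd be counting on a mutant to lose one function and keep another, and shared structure often defeats that hope. For this to mislead me, though, the retained function must fail in my assay. It does in gel shifts at 150 mM KCl and 0.3 mg/ml competitor, where R267A lacks wild type's roughly sevenfold ATP stimulation. There I would get too little complex, and would need wild type with ATPγS.

But mine is footprinting at 50 mM KCl and 0.08 mg/ml competitor, exactly where the mutant binds normally. It also cannot hydrolyse ATP, whereas wild type slowly turns over ATPγS. I'll use R267A with ATP and follow the protocol as written.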